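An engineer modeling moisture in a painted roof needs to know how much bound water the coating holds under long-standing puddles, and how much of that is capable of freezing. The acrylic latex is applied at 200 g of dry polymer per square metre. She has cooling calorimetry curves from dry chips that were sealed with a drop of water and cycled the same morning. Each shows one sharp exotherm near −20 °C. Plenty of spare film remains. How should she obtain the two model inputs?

Start with what the pan contains. Its water, of mass W, is divided into free water F, freezing bound water B and nonfreezing water N:

W = F + B + N.

On cooling, F crystallizes near −20 °C, B crystallizes at about −40 to −50 °C, and N gives no peak. Water still outside the chip counts toward F, so W − F can reflect only water that has had time to get in.

Uptake takes days. A same-morning run, even with cycling, can lose the cold peak entirely and miss roughly a sixth to a half of the bound water. The roof model would inherit both errors, so she needs new measurements.

1. Weigh dry pieces of consistent thickness and annealing history to obtain the mass m.
2. Immerse them in excess deionized water at room temperature for seven days. This step matters most.
3. Weigh companion pieces daily. If they are still gaining, label the inputs as seven-day values, since longer ponding could add more.
4. Seal a soaked piece in a hermetic pan. W is its loaded mass minus m.
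5. Heat, cool and heat between −60 and 60 °C at 5 °C/min, then record the next cooling scan.
6. Integrate both signals, including both parts of the colder one if it splits. Divide each heat by the crystallization enthalpy to obtain F and B. State the enthalpy used, because 334 J/g inflates total bound water compared with the roughly 290 J/g released at −20 °C.
7. Calculate N = W − F − B, and check that (W − F)/m roughly tracks the weighed uptake. If B appears to be zero, soak longer before accepting that.

The model inputs, in grams per square metre, are then 200(W − F)/m for all bound water and 200B/m for its freezable part.

The size of the shortfall is known only for a few related acrylics with glass transitions near 30 °C, so she should not simply rescale her old curves.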